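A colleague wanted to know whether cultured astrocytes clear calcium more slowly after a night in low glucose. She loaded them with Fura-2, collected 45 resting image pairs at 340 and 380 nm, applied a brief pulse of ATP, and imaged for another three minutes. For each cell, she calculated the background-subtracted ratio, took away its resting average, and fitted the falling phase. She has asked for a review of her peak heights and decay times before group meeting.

The step to revisit is subtracting a fixed resting value. This assumes that taking a ratio cancels dye fading, but the two signals can fade at different rates. A sinking ratio shrinks peaks and mimics faster clearance, while a climbing one could produce the very slowing she is looking for.

She can reuse her images. For each coverslip, she should average the ratio over the cell-covered area and fit D(t) = a·exp(−bt) to the 45 resting frames, letting b be positive or negative. The closing frames must stay out of this fit, because calcium may still be raised after ATP. She should then multiply every cell's ratio by D(0)/D(t) throughout the recording, subtract its corrected resting mean, and remeasure the peak and decay time.

Before comparing treatments, she should confirm that cells which ignored ATP now stay level to the end, and see whether shifting b within its uncertainty changes her conclusion. Astrocytes can also be spontaneously active, and any coverslip with calcium waves before the pulse will give an unreliable correction.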